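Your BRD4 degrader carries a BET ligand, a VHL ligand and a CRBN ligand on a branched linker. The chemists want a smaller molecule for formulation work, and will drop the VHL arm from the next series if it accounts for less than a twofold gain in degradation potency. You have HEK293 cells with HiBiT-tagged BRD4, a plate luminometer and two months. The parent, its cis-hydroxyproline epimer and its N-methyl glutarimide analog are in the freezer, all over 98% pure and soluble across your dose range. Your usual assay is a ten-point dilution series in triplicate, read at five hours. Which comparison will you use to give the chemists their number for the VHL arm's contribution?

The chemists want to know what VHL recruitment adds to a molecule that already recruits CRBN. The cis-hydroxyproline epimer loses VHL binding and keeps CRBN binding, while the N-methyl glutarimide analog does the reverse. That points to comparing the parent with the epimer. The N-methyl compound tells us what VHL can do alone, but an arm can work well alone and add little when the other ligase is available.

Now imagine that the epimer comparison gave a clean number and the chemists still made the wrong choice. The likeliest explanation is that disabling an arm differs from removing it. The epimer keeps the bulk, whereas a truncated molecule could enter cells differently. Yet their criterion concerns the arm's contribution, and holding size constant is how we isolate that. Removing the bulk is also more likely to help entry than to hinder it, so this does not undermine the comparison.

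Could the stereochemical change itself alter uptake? It could, because a large, flexible molecule crosses membranes according to how it folds and hides its polar groups, and inverting a hydroxyl can change that. The epimer still degrades BRD4 through CRBN, so its DC50 reflects both the loss of VHL and the amount that gets inside. If VHL gave a threefold gain and the epimer reached three times the intracellular concentration, the curves would overlap and we would discard a useful arm.

I cannot tell the direction or size of any exposure difference from the structures. With a threshold of only twofold, though, the risk is too large to accept. We can avoid it by keeping the molecule fixed and disabling the ligase, which a free VHL ligand will do well within two months.

I would titrate the parent in your usual assay with and without pretreatment with 20 µM VH298, and report the blocked DC50 divided by the unblocked DC50. A ratio below two supports dropping the arm. Confirm that the blockade abolishes degradation by the N-methyl analog, which depends on VHL, and repeat on three days to obtain an interval. I am confident in this comparison, though a value near two will remain a close call.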